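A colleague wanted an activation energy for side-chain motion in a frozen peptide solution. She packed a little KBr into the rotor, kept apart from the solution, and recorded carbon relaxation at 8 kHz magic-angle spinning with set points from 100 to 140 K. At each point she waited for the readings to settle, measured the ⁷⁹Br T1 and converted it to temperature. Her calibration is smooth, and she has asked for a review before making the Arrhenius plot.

Keep the T1 temperatures and go ahead with the plot.

A calibration like this needs more support near room temperature, where T1 changes by only about 0.5% per kelvin and spinning friction can carry the sample past the calibrated range of roughly 20–296 K. Both offset and span can then be wrong, so a reviewer should ask for the bromine shift and an independent thermometer such as methanol.

Her series, however, runs from 100 to 140 K. That is well inside the range, and T1 changes there by about 1.5–2.5% per kelvin. A 2% measurement error costs only around 1 K. Methanol would be frozen and could add nothing.

She should use the usual relation, T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, in seconds and kelvin, plot the logarithm of the motional rate against 1/T, and multiply the slope by −R. Experience with KBr varies between laboratories, so she should check her own precision by repeating one recovery curve, and name the thermometer in her report.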